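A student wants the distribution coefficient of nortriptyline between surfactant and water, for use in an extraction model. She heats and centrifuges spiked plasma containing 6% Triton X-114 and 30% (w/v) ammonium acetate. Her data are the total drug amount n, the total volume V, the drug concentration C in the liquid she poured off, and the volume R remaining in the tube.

Assuming concentration C throughout the aqueous liquid, mass balance gives n = C(V − Vs) + KCVs, where Vs is surfactant volume. The coefficient is therefore K = 1 + (n/C − V)/Vs.

At this salt level, however, surfactant can lie between two aqueous layers. Pouring then leaves R = Vs + Vlower, so substituting R for Vs underestimates K for an enriched drug.

Layer order varies with conditions, so inspect a fresh tube. If there are three layers, decant the top, withdraw the bottom by microsyringe, and measure Vs before adding solvent.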